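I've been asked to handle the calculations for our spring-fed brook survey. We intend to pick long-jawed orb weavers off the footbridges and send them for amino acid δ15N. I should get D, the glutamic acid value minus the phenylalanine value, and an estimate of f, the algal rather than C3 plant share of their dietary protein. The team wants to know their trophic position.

The obvious move is TP = 1 + (D − β)/7.64, with β = 3.4f − 8.4(1 − f). But that expects a full 7.64‰ from the spiders themselves, and these streamside spiders appear to add much less. I'd probably be selling them short. I need to subtract their contribution, using 1.89‰ as a working number, and then count it as one whole level. That puts them about three quarters of a level higher. I'll set up the spreadsheet with TP = 2 + (D − β − 1.89)/7.64.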